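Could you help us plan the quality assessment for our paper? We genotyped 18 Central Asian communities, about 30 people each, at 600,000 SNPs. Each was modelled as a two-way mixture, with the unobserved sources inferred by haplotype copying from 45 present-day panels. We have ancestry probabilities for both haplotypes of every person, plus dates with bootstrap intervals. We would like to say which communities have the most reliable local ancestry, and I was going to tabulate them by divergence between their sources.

Build the table around Rst, the contrast in how your panels relate to the two sources. The model separates ancestries through those panels, so widely diverged sources remain hard to resolve if each panel is equally close to both. Across real populations, source Fst can show virtually no trend with expected accuracy.

1. Give every segment to its most probable ancestry to form partial genomes for sources a and b. Set aside communities where the minor source receives almost nothing, since their Fst is meaningless.

2. Estimate Weir–Cockerham Fst, written F, between the sources and from each source to each panel p. Use site-specific counts, because source sample sizes change along the genome. Total the numerators and denominators over sites before dividing.

3. Obtain Rst by averaging [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over your 45 panels.

4. From haploid ancestry probabilities X at G positions, calculate expected accuracy as E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. For your diploid participants, set X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

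5. Put the three statistics side by side. Poor accuracy with low Rst suggests inadequate panels, particularly if source Fst is sizeable. Poor accuracy with high Rst suggests old admixture or a tiny minor contribution.

6. Rank communities by Rst, keeping panels comparable, as no cutoff is established. At the bottom, check whether both sources share their closest panel, and redate the admixture by an independent method. These dates may be far too young even when the bootstrap intervals are tight.

7. Simulate admixture and refit without the true sources among the donors. Expected accuracy presumes a correct model and tends to flatter poor panels most, so measure the gap from true accuracy.

Present Rst as a modest diagnostic. It leaves most variation in expected accuracy unexplained and has not been widely validated, so use your simulations to judge it for your setup.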